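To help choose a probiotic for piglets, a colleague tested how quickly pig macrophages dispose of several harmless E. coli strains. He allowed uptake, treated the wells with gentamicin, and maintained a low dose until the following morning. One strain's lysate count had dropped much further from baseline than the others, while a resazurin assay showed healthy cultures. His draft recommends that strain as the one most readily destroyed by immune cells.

These counts fall through two routes: macrophages kill bacteria, or bacteria leave alive and gentamicin kills them. Resazurin can miss the second. Before claiming destruction, he should wash twice, give the wells about two hours without antibiotic, and plate both the whole supernatant (S) and the lysate (L) at several harvests. A high S/(S+L) would leave his claim unsupported. Extracellular growth inflates S, so he should follow every strain in the assay medium by microscopy or timed colony counts of macrophage-free supernatant, shortening the interval if it divides. Optical density can overlook those first divisions.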